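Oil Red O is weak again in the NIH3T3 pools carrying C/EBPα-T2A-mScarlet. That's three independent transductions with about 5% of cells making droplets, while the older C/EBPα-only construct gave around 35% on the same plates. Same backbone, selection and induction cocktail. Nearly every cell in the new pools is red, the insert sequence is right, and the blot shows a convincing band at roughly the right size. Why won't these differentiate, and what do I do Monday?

My leading suspect is the T2A remnant. It leaves about 17 extra residues on C/EBPα's C terminus, just beyond the leucine zipper, which could reduce activity while giving you red cells and a nearly normal band. Next come a lower C/EBPα dose, a shift toward the poorly adipogenic p30 isoform, and uncleaved fusion protein.

On Monday, blot old and new pools side by side with an antibody that sees both p42 and p30, keeping the whole membrane. Comparable p42, shifted up about 2 kDa, leaves the tail as the best explanation. Much less p42 calls for more virus or sorting brighter cells. Extra p30 means you should restore the old construct's exact leader and start context. A strong band near 70 kDa indicates failed skipping.

Start cloning C/EBPα-IRES-mScarlet the same day, copying the old insert with its stop codon, since that removes both the tail and any fusion. Expect dimmer red. If brightness matters, mScarlet-T2A-C/EBPα leaves only a proline, although it can alter the p42/p30 balance.

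Compare all constructs in freshly transduced, low-passage cells and induce promptly, because C/EBPα slows growth and high expressers disappear during expansion. Pparg and Fabp4 qPCR around day 4 will give you an early answer. Meanwhile, use the old construct for experiments that can't wait.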